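A match of just 19 nucleotides may let a "non-targeting" RNA silence a host gene. This is possibly why such a control can reduce reporter expression in a silencing screen. Test RNAs that reduce it just as much are then scored as having no effect.

A fluorescent tag used as a harmless control can similarly kill cells that handle proteins poorly. Survival expressed relative to that tag then looks reassuringly normal. In both cases the yardstick has moved with the thing being measured.

**Exercise**

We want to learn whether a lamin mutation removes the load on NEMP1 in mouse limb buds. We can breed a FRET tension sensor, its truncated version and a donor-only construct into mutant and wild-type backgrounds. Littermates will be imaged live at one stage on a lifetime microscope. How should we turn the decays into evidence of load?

**Solution**

The question needs an unloaded reference, and the tempting candidate is a modified molecule. If modification imitates the effect sought, that effect will seem absent.

Truncated NEMP1 occupies the place of the control RNA or tag. Load lengthens lifetime, yet limited evidence puts this control above its sensor in limb buds, for no proven reason. Subtracting it could make a loaded mutant appear unloaded.

Establish load within the full-length sensor instead. In each genotype, compare Rho-kinase inhibitor with vehicle, counting embryos as replicates. Shortening indicates actomyosin-dependent load, and micro-aspiration should raise the mean if the sensor can respond. Verify the truncated construct's mean, localisation and regional stability in both backgrounds, and use donor-only solely for zero FRET. Throughout, obtain the fast lifetime from the whole field and leave that probable autofluorescence out of each nucleus's reported value.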